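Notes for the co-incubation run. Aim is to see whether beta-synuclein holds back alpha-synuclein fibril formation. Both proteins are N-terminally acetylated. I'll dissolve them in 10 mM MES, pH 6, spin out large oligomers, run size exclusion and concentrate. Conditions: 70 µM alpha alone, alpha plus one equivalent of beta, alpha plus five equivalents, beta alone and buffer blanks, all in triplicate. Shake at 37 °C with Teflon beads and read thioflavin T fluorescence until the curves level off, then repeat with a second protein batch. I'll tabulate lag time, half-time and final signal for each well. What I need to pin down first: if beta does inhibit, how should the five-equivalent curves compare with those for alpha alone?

Thioflavin T becomes strongly fluorescent when it binds the cross-beta structure of amyloid, so an aggregating sample gives a lag, a steep growth phase and a plateau. Plateau height depends on fibril mass, but also on fibril structure and dye binding. Lag time and half-time come from the shape of the curve.

Could beta just dim the signal and look like an inhibitor? That would matter if final brightness were my only readout. However, reducing the fluorescence per fibril scales the curve down without moving its half-time, and I'm following every well to its own plateau. To fake a delay, soluble beta would have to hide fibrils early and reveal them later, which is implausible for a disordered protein that binds the dye poorly. The timing will answer my question.

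If beta inhibits, the five-equivalent wells (350 µM beta) should stay at baseline longer than alpha alone and reach half-maximum later, probably with a shallower rise. The plateau may be lower too, although slower assembly can still reach the same endpoint. With very strong inhibition, the wells may not rise during the run, and I'll record the lag as longer than the run time. One equivalent should fall in between. Buffer should stay flat, and beta alone should remain at or near baseline.

I'll base the conclusion on a dose-dependent increase in lag and half-time that exceeds the triplicate scatter in both batches, with final signal as supporting information.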